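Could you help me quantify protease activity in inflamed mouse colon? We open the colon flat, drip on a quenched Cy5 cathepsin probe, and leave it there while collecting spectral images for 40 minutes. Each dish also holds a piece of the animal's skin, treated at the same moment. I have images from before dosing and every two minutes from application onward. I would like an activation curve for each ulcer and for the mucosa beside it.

Each pixel mixes light from tissue, dish, activated probe and intact probe, because quenching is incomplete. Intact probe can have a shifted spectrum, but a single Cy5 reference counts most of its glow as activation. Liquid gathering in an ulcer then resembles enzyme activity, even after first-frame subtraction.

Give intact probe its own reference, taken from skin immediately after dosing and compared with probe in a tube. Take the activated reference from an ulcer at its peak. Subtract each site's pre-probe autofluorescence. Add each specimen's autofluorescence and the bare dish, all at identical settings, and fit every image with nonnegative weights:

I = a·Activated + u·Intact + b·Tissue + s·Dish.

Sum only a over each region, subtract its pre-probe value, and divide by area and, if it varied, applied volume.

The peak-normalized probe spectra should differ more than replicates do, skin should stay low in a, and an inhibitor should suppress the ulcer's rise. The accuracy gained is unknown, so also fit without Intact. If the spectra coincide or their weights trade erratically, use one dye spectrum with baseline subtraction and an inhibitor control.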